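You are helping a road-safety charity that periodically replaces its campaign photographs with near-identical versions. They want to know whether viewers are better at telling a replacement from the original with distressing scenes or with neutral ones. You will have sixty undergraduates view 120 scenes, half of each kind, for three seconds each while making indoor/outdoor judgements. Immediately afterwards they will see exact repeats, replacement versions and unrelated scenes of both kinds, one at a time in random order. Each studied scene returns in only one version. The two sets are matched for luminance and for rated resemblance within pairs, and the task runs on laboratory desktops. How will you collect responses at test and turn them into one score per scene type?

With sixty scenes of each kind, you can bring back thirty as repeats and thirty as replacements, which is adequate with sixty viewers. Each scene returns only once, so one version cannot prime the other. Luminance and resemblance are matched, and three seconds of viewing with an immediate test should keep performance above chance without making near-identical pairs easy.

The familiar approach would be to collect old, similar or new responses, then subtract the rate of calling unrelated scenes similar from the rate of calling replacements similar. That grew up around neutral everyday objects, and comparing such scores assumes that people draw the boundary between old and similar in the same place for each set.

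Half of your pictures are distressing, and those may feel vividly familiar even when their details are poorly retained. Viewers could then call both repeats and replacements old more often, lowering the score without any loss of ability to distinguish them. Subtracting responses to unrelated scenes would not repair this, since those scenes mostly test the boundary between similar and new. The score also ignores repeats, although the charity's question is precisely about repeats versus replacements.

Before abandoning three options, though, I should ask what a no would mean if I simply asked whether each picture was exactly the one studied. It would cover both a replacement recognised as altered and a replacement that failed to bring any earlier scene to mind. The charity's viewers have noticed a substitution only in the first case.

If neutral replacements more often seem wholly unfamiliar, they could be rejected readily without anyone spotting a change. That is a possibility I cannot size in advance, but neither d-prime nor a confidence curve would tell me which route produced the rejections. With three options, shifts in the use of old at least remain visible in the responses to repeats. I would rather accept a weakness that I can inspect.

I would therefore collect old, similar and new responses, explaining that similar means a changed version of a remembered scene. Each person's score for each scene type would be the proportion of replacements called similar minus the proportion of same-type unrelated scenes called similar. Compare those scores within participants, and examine the full response table, including repeats, to see whether a shifted boundary could explain the difference. I am fairly confident in this method, without predicting which scene type will win.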